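Dear colleague,

Biological functions share so much equipment that it is hard to disable just one. Mice deprived of sympathetic nerves burn little extra energy when stimulated under anaesthesia, and their brown fat gets blamed. Yet that tissue can be sound. Probably their hearts and lungs cannot keep up with the demand for oxygen.

Similarly, Zymomonas bacteria without the catalytic portion of ATP synthase show no ATP rise in acid, apparently proving that the enzyme supplies it all. But their other ATP production is weak too, and nobody knows why. Both comparisons conceal an additional difference.

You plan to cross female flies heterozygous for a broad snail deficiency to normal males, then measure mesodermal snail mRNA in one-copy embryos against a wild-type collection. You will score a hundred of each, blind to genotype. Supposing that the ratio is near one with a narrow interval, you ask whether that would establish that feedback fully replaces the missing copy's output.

Your additional difference is the mother. Her egg production, like the mouse's circulation or the bacterium's remaining metabolism, is assumed normal although the lesion may reach it. A maternal deficiency can elevate even zygotic snail expression, probably through the egg, so feedback that restores only part of the output could be credited with all of it. Your narrow interval wouldn't exclude that.

Treat such a result as provisional, and cross in both directions. Compare embryos from deficiency fathers with controls whose mothers have the same genotype as theirs. If that ratio were 0.75, for example, you should report both crosses and conclude that half the lost expression is recovered.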